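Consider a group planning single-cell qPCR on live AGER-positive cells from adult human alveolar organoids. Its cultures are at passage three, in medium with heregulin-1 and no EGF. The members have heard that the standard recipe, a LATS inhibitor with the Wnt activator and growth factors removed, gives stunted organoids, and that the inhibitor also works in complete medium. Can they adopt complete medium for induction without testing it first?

Yes. In early-passage adult human organoids grown in this medium, LATS inhibition produces strongly AGER-positive cells with every factor present, and the organoids continue to enlarge. Removing the factors restricts growth and is very likely behind the vacuolated appearance as well. The group can simply expand for 10 days and add the inhibitor for another 7, feeding every 2–4 days.

The resulting organoids are compact and still contain SFTPC-positive cells. Most live cells released from them lie between type 2 and type 1, and few resemble the type 1 cells of tissue.

The size of the harvest is a separate matter. Resistance to dissociation could belong to the treated cells themselves, in which case it would persist in complete medium. A reasonable approach is TrypLE at 37 °C, with pipetting and inspection every 4 minutes for up to 30 minutes. Comparing the suspension with intact AGER-stained domes shows whether positive cells are being lost.

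The group should switch media now, and count live AGER-positive cells per dome before committing its qPCR plates.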